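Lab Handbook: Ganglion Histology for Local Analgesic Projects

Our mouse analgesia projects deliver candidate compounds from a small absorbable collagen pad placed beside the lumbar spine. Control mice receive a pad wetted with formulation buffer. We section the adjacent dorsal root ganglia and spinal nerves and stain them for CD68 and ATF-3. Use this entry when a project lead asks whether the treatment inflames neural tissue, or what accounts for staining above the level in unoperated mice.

1. Book a group that has the full operation and no pad, alongside the buffer-pad, compound-pad and naive groups. This matters more than any other step. Collagen wetted with buffer can recruit macrophages to nerves and ganglia it probably does not touch, so our usual controls cannot represent surgery by itself.

2. Make three subtractions for every readout. No-pad minus naive estimates the operation, buffer-pad minus no-pad estimates the implant, and compound-pad minus buffer-pad estimates what the compound adds. Comparing buffer-pad mice directly with naive mice lumps the first two together.

3. Never use ATF-3 to assign macrophages to surgical damage. The operation can drive that marker just as high without a pad, yet leave fewer macrophages. Matching ATF-3 with unequal counts means that damage does not explain everything.

4. Harvest at about 1, 3 and 7 days. Injury markers rise first, drug-related inflammatory transcripts can peak at the middle harvest, and macrophages may stand out only at the last.

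5. Score CD68-positive cells per square millimeter in ganglion and nerve separately. Measuring the transcript in homogenate may give only a trend where cell counts clearly differ.

6. Review pain scores and inflammatory genes before flagging toxicity. Late macrophages in a recovering animal without inflammatory gene enrichment may be clearing material or repairing tissue.

7. For finished projects without no-pad mice, state the limitation. If counts rose equally, write that both implanted groups showed an increase, that no added compound effect was detected, and that the wetted pad probably contributed but cannot be separated from surgery.

8. Repeat the comparison for each new material, because this guidance rests on sparse rat evidence and may not cover implants enclosed within a disc. Add saline-wetted pads to distinguish collagen from buffer, and compound without a pad before claiming that the two interact.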